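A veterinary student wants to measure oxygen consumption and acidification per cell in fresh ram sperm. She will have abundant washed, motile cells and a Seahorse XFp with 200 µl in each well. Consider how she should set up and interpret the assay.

**Must she attach them?**

Possibly not. Mouse sperm give steady rates unattached at about 8 × 10⁶ per well, with oxygen recovering between readings. Ram sperm need checking.

**What should she divide by?**

She should use post-run sperm per µl × 2 µl, because only that volume is read. This assumes even dispersion, so she should look for settling before mixing to count.

**What decides the setup?**

She should run eight untreated cycles, then add rotenone and antimycin A (1 µM each). If oxygen always recovers fully, rates are flat from cycle three and inhibition lowers respiration, she should proceed unattached.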